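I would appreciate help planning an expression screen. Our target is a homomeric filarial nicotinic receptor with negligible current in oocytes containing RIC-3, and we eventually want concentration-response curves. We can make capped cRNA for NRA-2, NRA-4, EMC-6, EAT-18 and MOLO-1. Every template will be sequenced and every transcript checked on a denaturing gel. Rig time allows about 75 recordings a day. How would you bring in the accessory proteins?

Most people would first suspect a faulty clone or degraded RNA, but your sequencing and gels will catch those.

I would think harder about having five candidates that all bear on one output. It is tempting to load them all and sort out the credit later, but that requires their effects to be helpful or neutral in any company. Factors that share a task can also undermine one another.

For your receptor, an unbalanced collection of helpers may derail assembly, or the growing RNA load may limit translation. Either way you could get no signal to sort out, and wrongly decide that none of the five is useful.

Pooling can wipe out the rescue that individual helpers provide, so build upward from receptor plus RIC-3. Beside that baseline and a proven related receptor, run one group each with NRA-2, NRA-4 and EMC-6, keeping the two NRA proteins apart. EAT-18 and MOLO-1 can wait. Inject 12.5 ng of each cRNA in 50 nL, and test 12 to 15 oocytes per group with 100 µM acetylcholine on the same day, continuing to day three at least. A rescue may amount to only tens of nanoamperes. Verify the top group in another batch, then introduce other proteins one by one, keeping a combination only when it exceeds your best single addition.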